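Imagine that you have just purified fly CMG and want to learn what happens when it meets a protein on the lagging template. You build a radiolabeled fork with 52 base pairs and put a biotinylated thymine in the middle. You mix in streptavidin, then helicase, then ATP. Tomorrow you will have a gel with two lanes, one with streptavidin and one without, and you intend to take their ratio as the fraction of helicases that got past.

What has to happen for a product band to appear? The ring must get on, and then it must travel. Your ratio lumps those together. On DNA this small, an obstacle installed in advance can take away around half the product even though a moving CMG passes it. We think it gets in the way of loading, though that is an inference from mixing order.

So remember three words: load, block, go. Load CMG on empty forks using ATPγS. Block by saturating the biotin sites. Go by adding ATP, along with free biotin to prevent rebinding. Beside that tube, run one blocked in advance and one never blocked. If loading first cures the inhibition, you were looking at a loading problem.

Now, is your obstacle still there when the motor arrives? Streptavidin is dependable on single-stranded DNA, yet it drifts off conventional biotin-dT in a double helix. Choose traptavidin, or lengthen the tether with PEG4. Then show that it stays by taking the paired fork through the same incubation, with free biotin, leaving out the helicase.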